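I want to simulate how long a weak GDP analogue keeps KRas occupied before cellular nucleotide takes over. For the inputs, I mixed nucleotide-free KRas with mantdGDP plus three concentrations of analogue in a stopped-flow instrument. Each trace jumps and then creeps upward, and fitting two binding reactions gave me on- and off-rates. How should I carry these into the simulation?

Before using them, record an equally long trace without analogue. KRas can creep upward alone, apparently because roughly a quarter converts slowly from a non-binding state. Assigning that to analogue release could exaggerate your simulated occupancy.

Fit this control numerically to one-step binding, which already allows for the tail at equimolar concentrations. If an extra rise remains, add N ⇌ R (non-binding to competent protein), starting at equilibrium, and refit all traces together with shared constants. Simulate with those rates. The state is only inferred from fitting, so check every preparation.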